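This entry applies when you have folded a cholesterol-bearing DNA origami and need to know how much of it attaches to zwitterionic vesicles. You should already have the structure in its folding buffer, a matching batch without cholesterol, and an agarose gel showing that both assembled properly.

Binding data arise when vesicles hold origami back, depleting its free band. Magnesium causes this even without cholesterol by bridging DNA to lipids.

1. Exchange origami into magnesium-free buffer containing 500 mM NaCl, because concentrated sodium can preserve folding.
2. Prepare vesicles in that buffer to avoid reintroducing magnesium.
3. Run cold, with magnesium-free gel and running buffer. Added NaCl alone is unreliable because it disperses in the wells.
4. Verify folding by microscopy and confirm that cholesterol-free origami stays unshifted at maximum lipid, because success varies among laboratories.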